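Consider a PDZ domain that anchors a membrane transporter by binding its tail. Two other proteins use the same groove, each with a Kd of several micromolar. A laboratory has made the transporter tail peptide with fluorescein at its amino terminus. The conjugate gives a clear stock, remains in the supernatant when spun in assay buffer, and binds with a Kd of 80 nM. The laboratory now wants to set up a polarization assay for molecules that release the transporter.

Most people would first use the labeled transporter peptide as the tracer, and here they would be right.

That choice causes trouble when a dye makes the peptide insoluble, or when binding is so weak that a useful signal demands a great deal of protein, which makes inhibitors look weaker. The remedy then is to label a tighter, dye-tolerant partner for the same site and use the original peptide unlabeled as the displacement control. This conjugate, however, is soluble and already binds far more tightly than either alternative. Switching would only cost protein.

Proceed with direct labeling. Calculate total protein as P = Kd × f/(1 − f) + f × L, where f is the fraction bound and L is total tracer. For half binding of 20 nM tracer, this gives 90 nM protein. Titrate unlabeled transporter peptide and require a sigmoidal fall toward the polarization of free tracer. Recheck these conditions in plates at the working DMSO concentration. Obtain inhibition constants by fitting the full competitive equilibrium, because the IC50 overstates them.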